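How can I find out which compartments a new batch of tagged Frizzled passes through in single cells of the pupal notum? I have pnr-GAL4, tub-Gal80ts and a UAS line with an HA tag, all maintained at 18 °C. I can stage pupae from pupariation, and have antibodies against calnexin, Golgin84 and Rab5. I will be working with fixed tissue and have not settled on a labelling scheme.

Best answer: You need both sparse labelling and young protein, and you already have a switch that each cell must throw for itself. Such switches have a reputation for slowness because people wait for strong, widespread expression. Yet cells probably become derepressed at different times. That explanation is untested, but it would mean that the very start of induction supplies both things you need.

In your pupae, the first pnr cells to escape Gal80ts should hold only recently made Frizzled and have dark neighbours. Waiting six or eight hours on the assumption that nothing happens sooner could lose you both advantages.

The reason to try is that larval wing discs, with hh-GAL4, show tagged Notch in separate single cells after a release of just two hours. At that point it is still in perinuclear puncta of the endoplasmic reticulum. The evidence is qualitative and does not cover your tissue, so calibrate first.

Put staged pupae at 29 °C for two hours and fix immediately. Scan the pnr domain under high magnification, through the whole depth of the cells, using lateral tissue outside it for background. A suitable pulse should show isolated cells whose puncta overlap calnexin. Extend it if you find none, and cut it back if they form patches. Then repeat with chases of one, two and four hours at 18 °C, using Golgin84 and Rab5 to establish Frizzled's own timetable.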